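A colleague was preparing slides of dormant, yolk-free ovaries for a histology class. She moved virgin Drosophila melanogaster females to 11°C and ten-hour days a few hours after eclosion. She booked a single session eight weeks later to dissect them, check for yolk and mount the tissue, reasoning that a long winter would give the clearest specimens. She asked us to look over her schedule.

Yolk in such females reflects a shallow, temporary arrest. Expect it in roughly half at one to two weeks, in the fewest near three weeks, and in about half again by six to nine weeks, without rewarming. Her date could therefore make half the specimens unsuitable.

The timing rests on limited evidence, so she should score about forty females of her strain at each of weeks 0, 1, 2, 3, 4, 6 and 9, then collect at the minimum. If she has only one session, she should choose week three.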